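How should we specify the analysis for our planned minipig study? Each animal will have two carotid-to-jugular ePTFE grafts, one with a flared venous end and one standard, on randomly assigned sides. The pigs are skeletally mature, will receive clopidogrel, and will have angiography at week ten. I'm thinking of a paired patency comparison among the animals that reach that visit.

Pigs outgrowing their grafts is the usual worry, but yours are mature. I'm more concerned that the failure you are measuring can strike both halves of a shared drainage system. When that endangers life, the worst outcomes remove themselves from the dataset.

Goats grafted on both sides can develop bilateral jugular stenosis and brain edema within about four weeks. Were your pigs to do likewise, week-ten patency would look too good. The goat evidence is inconsistent across labs and pig collaterals may differ, so you need to find out.

Settle the design first, preferably as one graft per pig with the other jugular preserved and an unpaired analysis. If you must pair, agree on neurological humane endpoints and follow a small cohort past four weeks with weekly imaging of both outflows. Bilateral narrowing should bring the veterinarian promptly, however lively the pig. After any early death, examine the brain and section the venous anastomoses. In either design, calculate patency with every implanted graft included.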